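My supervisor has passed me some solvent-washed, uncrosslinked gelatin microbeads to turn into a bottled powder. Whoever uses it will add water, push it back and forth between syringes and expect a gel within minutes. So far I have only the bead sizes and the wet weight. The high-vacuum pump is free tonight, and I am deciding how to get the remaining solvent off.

I should air-dry these beads, thinly spread and well ventilated, for 24 hours at atmospheric pressure, 25 °C and around 25% relative humidity. The pump seems harmless because it needs no heat, but it would slow their wetting. Since only hydrated beads bond under shear, the gel would develop late. I will bottle them once the weight holds steady and 20 µL of water soaks into a sample in about a second. If any portion does go under vacuum, its label will say to allow an hour in water before mixing.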